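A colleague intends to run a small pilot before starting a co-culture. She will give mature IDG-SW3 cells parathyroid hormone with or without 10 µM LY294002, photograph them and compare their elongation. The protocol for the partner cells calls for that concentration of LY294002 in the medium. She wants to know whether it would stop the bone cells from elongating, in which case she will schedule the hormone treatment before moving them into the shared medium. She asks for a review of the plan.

The essential step is to reproduce the exposure that the cells will meet in the co-culture. She should use the same medium, the same 10 µM LY294002 and the same time in the drug before the hormone arrives. LY294002 is known to block this elongation, so she should expect interference, and the pilot will show how much occurs at her concentration.

A reviewer might be tempted to request wortmannin as well, since it targets PI3K too and yet allows these cells to elongate. That disagreement matters whenever someone turns a drug effect into a statement about a kinase. Such a statement needs two chemically unrelated inhibitors that both suppress the kinase from start to finish and both prevent the response.

Her question, however, concerns an ingredient of her medium. If LY294002 stops elongation, she has to change her schedule whichever protein is responsible. Neither a wortmannin result nor a phospho-Akt blot would alter that, so the single-drug design is right.

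She should take equally mature cultures and assign replicate wells to drug or matched solvent, each with and without hormone. She should photograph them at the time point intended for the co-culture and measure length-to-width ratios without knowing the treatments. For both drug and solvent, she should subtract the average ratio without hormone from the average with it, then compare the two gains. The solvent wells need to show clear elongation, and she should settle beforehand how much of that gain her later measurements require. Her notebook entry should describe the result as the effect of 10 µM LY294002 in this medium.

The plan is approved with its one inhibitor. If enough elongation remains, she can give the hormone in the shared medium. Otherwise, she should complete the hormone treatment and imaging before the transfer.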